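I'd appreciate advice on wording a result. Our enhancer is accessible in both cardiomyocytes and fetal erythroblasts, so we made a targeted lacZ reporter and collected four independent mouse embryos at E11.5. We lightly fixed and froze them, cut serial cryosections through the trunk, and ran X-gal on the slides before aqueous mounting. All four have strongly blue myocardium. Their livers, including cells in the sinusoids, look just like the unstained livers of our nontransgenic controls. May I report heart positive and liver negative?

You may, because your preparation supports both calls. A liver negative is suspect when it comes from viewing a whole embryo, where the organ's blood colour and closeness to the heart are thought to conceal staining. Paraffin processing can also mislead if xylene washes out the product. You developed the stain directly on cryosections and mounted them in aqueous medium, so the liver cells were exposed to view and the product never met that solvent. The blue myocardium also shows that the reaction worked.

I would write it up now. Report heart 4/4 and liver 0/4, specifying X-gal staining of serial cryosections. That exceeds the two concordant embryos customary for a targeted reporter. For the figure, show both organs, a close view of the sinusoids and the matching control.

Describe the enhancer as active in myocardium with no detectable liver activity at E11.5. The erythroblast peak was a reason to inspect those cells, which you have done. Accessible elements often fail to drive a reporter, so it does not override your slides.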